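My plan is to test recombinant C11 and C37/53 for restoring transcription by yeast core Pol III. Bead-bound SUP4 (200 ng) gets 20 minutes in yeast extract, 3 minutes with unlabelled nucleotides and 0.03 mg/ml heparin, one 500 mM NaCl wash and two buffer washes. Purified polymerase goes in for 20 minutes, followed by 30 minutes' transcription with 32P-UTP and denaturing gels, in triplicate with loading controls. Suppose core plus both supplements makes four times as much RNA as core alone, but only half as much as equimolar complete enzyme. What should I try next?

Let's put the yields on the board: core is 1, supplemented core is 4 and complete enzyme is 8. First we ask whose RNA we are counting, since the extract brings its own Pol III. The nucleotides let that polymerase run off, heparin traps it, and 500 mM salt strips it and TFIIIC while TFIIIB stays bound. Little should survive. Any survivor would also contribute about equally to each lane, so it cannot exceed our core signal of 1. Even if it were 0.5, we would have 0.5, 3.5 and 7.5, which means stronger stimulation and still about half rescue. A lane without added polymerase will measure it, but carryover is unlikely to change our reading.

Next we ask whether equal moles mean equal working enzyme. Some core may have been damaged during purification, and the recombinant subunits may be partly inactive or incompletely bound. That could easily account for a factor of two, so we have no need yet to invoke a missing factor. Thirty minutes also allows many rounds, so half the RNA could mean either half as many active polymerases or slower recycling by each.

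So we have real, partial rescue, and I would next titrate C11 and C37/53 against fixed core, preincubating them before adding template. We could try roughly one- to twentyfold molar excess, including each supplement alone and complete enzyme with both, while keeping polymerase limiting. The likeliest fix is better assembly at higher concentrations. If we plateau at half, we stall complexes by omitting GTP, then chase with all four nucleotides, with and without heparin, to compare single and multiple rounds, checking terminated and readthrough bands separately. Half the single-round signal with a normal number of rounds points to fewer initiation-competent enzymes. Equal single-round signal with fewer rounds points to incomplete recovery of termination or reinitiation.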